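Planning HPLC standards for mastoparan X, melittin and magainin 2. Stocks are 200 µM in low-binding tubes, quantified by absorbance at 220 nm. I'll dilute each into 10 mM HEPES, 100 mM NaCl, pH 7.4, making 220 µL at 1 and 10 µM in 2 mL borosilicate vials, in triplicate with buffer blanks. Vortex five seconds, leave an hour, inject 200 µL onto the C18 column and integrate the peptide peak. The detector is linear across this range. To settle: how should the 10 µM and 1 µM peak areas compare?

Suppose we get a ratio far from ten, despite clean blanks, tight triplicates and a linear detector. Working backwards, we find the unchecked hour in glass. Blanks contain no peptide to lose, triplicates lose it equally, and the stock was measured before dilution.

All three peptides are cationic and amphipathic, and borosilicate is negatively charged at pH 7.4, so we expect adsorption even in 100 mM NaCl. Is it enough to matter? Our vials hold 0.22 nmol at 1 µM and 2.2 nmol at 10 µM. Vortexing wets several square centimetres, and a rough monolayer capacity of 0.05 nmol per square centimetre gives us room for 0.1 to 0.3 nmol. That could take most of the dilute standard but only around a tenth of the concentrated one.

So we should expect the 10 µM area to be well over ten times the 1 µM area, roughly twentyfold to a hundredfold depending on the peptide, because the low standard is depleted. We should prepare standards in low-binding polypropylene, using larger volumes and, if compatible, acidified water with some acetonitrile, then inject promptly and confirm that the ratio returns to ten.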